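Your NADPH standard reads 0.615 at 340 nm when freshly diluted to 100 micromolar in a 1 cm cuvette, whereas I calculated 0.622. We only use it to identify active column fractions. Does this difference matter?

No, that difference doesn't matter. Your calculation is right, and 0.615 corresponds to about 99 micromolar, just 1% low and well within ordinary pipetting and instrument error.

To identify active fractions, you only need to see the absorbance change faster than in a blank without enzyme, so the exact starting value won't affect which ones you pool. Carry on with the stock as it is.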